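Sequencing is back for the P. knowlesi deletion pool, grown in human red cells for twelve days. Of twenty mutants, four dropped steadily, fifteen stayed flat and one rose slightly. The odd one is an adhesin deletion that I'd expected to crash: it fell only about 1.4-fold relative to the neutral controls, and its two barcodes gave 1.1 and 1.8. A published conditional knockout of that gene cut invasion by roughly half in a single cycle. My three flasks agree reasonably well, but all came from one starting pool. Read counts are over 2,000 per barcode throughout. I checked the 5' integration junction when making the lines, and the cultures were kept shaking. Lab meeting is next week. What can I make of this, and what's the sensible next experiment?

My best bet is that the parasites carrying those barcodes still have a working adhesin gene. Twelve days is about ten cycles, so your drop amounts to roughly 3% per cycle, whereas halved invasion would give around a thousandfold loss. A correct 5' junction doesn't exclude single-crossover integration, a second gene copy or wild-type parasites carrying barcoded plasmid.

Before lab meeting, run PCRs on the individual lines for the deleted coding region, the intact locus and the 3' junction, alongside parental DNA. Plot each barcode over time too, since an early fall followed by a plateau suggests a mixture. If the gene remains, reclone or remake the line.

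If it is gone, the parasites may have adapted during selection, perhaps through a paralogue, which a conditional knockout has little time to do. Alternatively, the published defect may depend on conditions, so compare their strain, host cells, shaking and medium supplement with yours. In P. falciparum, losing an invasion ligand can cost much less in AlbuMAX than in human serum, though this may not hold for P. knowlesi.

Next, compete two independent, verified clones 1:1 against a neutral control for five cycles, shaking and static, using separately prepared mixtures. If their supplement differs from yours, run both, first adapting the lines separately to each for two cycles. If the clones grow well even under the published conditions, conditional deletion in your background would test adaptation.

For now, present four candidate fitness defects and call the adhesin unresolved. Don't make much of 1.1 versus 1.8 unless it exceeds the spread among neutral barcodes, as your flasks only replicate one pool.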